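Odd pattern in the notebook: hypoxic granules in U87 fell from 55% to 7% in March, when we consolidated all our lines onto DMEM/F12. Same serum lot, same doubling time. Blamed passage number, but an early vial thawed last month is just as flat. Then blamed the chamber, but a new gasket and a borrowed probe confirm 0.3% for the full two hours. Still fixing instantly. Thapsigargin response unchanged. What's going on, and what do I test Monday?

My bet is the sodium pyruvate in the new medium. DMEM/F12 contains about 0.5 mM, and pyruvate can prevent hypoxic granules in glioblastoma cells, possibly by acting as an antioxidant. Check your old medium's catalogue number, as this only fits if it had little or none. Thapsigargin acts through ER stress, so it could still work.

On Monday, seed at your old density for one chamber run, keeping your usual interval between feeding and exposure:

1. Use DMEM/F12 as the baseline.
2. Use the old medium, which should restore the response.
3. Rinse and switch some DMEM/F12 wells to pyruvate-free, high-glucose DMEM with your usual serum an hour before exposure.
4. Make the same switch with 0.5 mM pyruvate added back. If granules return in 3 and disappear here, pyruvate is the answer. You can try both on Monday itself if you have coverslips ready.

Include air controls for each, keep volumes equal, and save spent medium for a glucose reading.

If the old medium works but pyruvate makes no difference, suspect the richer amino acid mix or glucose, which sustains ATP through hypoxia. DMEM/F12 contains about 17.5 mM glucose, against 5.5 mM in MEM or low-glucose DMEM, so if you used either, raise it to 17.5 mM and retest. If the old medium doesn't work, grow the early vial in it for two or three passages and retest, since that vial presumably went straight into DMEM/F12 too.

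Once the response returns, keep U87 on the old medium or make the pyruvate-free switch routine, and analyse the data since March separately.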